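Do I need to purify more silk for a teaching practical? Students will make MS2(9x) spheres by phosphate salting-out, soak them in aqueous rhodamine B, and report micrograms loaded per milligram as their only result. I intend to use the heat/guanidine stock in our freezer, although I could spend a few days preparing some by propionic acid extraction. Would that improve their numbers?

Your freezer stock will do. The purification route matters when the cargo is doxorubicin, which is cationic. There, acid-purified silk gives more negative spheres and higher loading, despite being the less negative protein in solution. Rhodamine B is net neutral, and spheres from the two routes take up similar amounts of it. Since the amount loaded is all your students will report, a new preparation offers little.

Have them add one volume of 10 mg/ml silk to ten volumes of 2 M potassium phosphate at pH 8. After 2 hours at room temperature, dialyze the suspension against water overnight. Each group can then incubate 1 mg of spheres overnight in 1 ml of 25 µg/ml dye, spin the tube, and read the supernatant against a rhodamine B standard curve. Their answer is the drop in concentration multiplied by the volume and divided by the mass of spheres.

Allow for the two overnight steps in your timetable, and go ahead with the heat/guanidine silk.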